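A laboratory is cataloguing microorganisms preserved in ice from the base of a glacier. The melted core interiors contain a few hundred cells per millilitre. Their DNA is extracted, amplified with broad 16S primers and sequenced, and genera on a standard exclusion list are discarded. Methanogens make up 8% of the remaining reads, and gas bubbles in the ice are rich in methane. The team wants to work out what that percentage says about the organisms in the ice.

Sequence field and extraction blanks with the same archaea-detecting primers, and compare exact variants before filtering.

To see why, write the methanogen read fraction as s + c, where s comes from ice and c from handling and reagents. With so few cells, c can dominate. Exclusion lists, being based mainly on bacteria, leave c intact, so discarding a fraction f of reads gives (s + c)/(1 − f). This can equal 8% even when s is zero, whatever the bubbles contain. Blanks reveal the variants behind c. Those recurring only in ice are probably native.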